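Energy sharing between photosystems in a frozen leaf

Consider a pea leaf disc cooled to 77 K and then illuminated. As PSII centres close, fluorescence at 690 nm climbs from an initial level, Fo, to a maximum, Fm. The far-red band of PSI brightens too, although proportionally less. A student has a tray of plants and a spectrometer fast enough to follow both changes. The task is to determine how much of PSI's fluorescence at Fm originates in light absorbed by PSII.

This fraction, called spillover, is overestimated whenever PSII's own light enters the PSI channel. A 15% contribution makes a true 0.27 read as 0.38. Neither the PSI peak nor a very long wavelength avoids the problem, because PSII emission in leaves behaves as a smooth tail that persists after the PSI band fades. With Fv = Fm − Fo, Fv/Fm is roughly 0.8 for PSII and 0.2 for PSI, so the lowest ratio marks the purest PSI signal.

1. Give all leaves 30 minutes of weak far-red light before freezing. This induces State 1, which makes the tail clearer but raises spillover relative to State 2.

2. Using fresh, matched, replicate discs, measure R = Fv/Fm at 690 nm and at 10 nm intervals from 730 to 780 nm. Record the Fm spectrum too.

3. Place the PSI channel at the minimum of R, expected near 750 nm.

4. Estimate the remaining PSII share, γ, by fitting these equations over 730–780 nm:

   γ(λ) = (a + bλ)/Fm(λ)

   R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI

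   Least squares gives a, b and RI, the ratio for pure PSI. Repeat with a gently curved, declining tail, expecting γ to move by a few hundredths. Avoid templates from isolated PSII particles, which can describe leaves poorly.

5. Confirm that the fit reproduces the trough, RI is below every measured R, and γ lies between zero and R/R690.

6. At your chosen wavelength, calculate spillover as S = (R/R690 − γ)/(1 − γ). Also report S for γ from 0 to 0.20. Intrinsic PSI fluorescence, Fm(1 − R/R690), is independent of γ.

The analysis assumes pure PSII emission at 690 nm, wavelength-independent ratios for each photosystem, and constant intrinsic PSI fluorescence during induction. Evidence is limited to a few flowering plants in State 1, and γ is inferred. Relocate the minimum for each material or pretreatment, and do not use these numbers at room temperature.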